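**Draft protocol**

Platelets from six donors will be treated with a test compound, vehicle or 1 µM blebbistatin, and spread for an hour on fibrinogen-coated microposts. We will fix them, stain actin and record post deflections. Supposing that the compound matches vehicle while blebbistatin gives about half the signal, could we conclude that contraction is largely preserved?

**Comments**

Reassurance from an unchanged signal is risky when a little activity yields the whole response. Yeast with impaired splicing, for example, can still make enough of a reporter enzyme to grow. Platelet shape probably behaves this way, which is why mild myosin inhibition on glass is sought in molecular packing by super-resolution.

That problem requires a readout that has levelled off. Post deflection is proportional to force, and your control would show that a partial loss registers. The conclusion would stand, so proceed as drafted.

1. Multiply deflection by post stiffness to obtain force.
2. Average cells within each donor and condition.
3. Report the paired differences with confidence intervals.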